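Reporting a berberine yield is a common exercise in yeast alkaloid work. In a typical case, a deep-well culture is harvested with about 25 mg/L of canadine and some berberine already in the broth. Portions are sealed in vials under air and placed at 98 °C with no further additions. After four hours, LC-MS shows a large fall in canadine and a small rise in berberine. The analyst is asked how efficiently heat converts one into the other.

A yield reported now could be about fourfold too low, because it writes off material that is probably only partly oxidized. Berberine continues forming long after canadine has largely vanished. Allow about 36 hours, assay replicate vials at twelve-hour intervals through 48 hours, and accept an endpoint only when berberine has stopped increasing within error. Calculate (final berberine − initial berberine)/initial canadine in molar units, since omitting the subtraction inflates the answer. Determine this for each broth, as net yields extend from approximately one third to four fifths.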